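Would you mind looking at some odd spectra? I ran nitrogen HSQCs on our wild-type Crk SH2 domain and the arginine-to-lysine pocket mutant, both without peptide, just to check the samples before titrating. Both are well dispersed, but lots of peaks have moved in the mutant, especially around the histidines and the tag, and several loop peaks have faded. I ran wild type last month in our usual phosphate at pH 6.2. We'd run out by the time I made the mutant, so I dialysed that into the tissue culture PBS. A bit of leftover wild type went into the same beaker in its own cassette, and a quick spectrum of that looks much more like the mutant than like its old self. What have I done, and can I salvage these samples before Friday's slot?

You've almost certainly just changed the pH, and both samples should be recoverable. PBS is around pH 7.4, so histidines lose protons and shift nearby peaks, while exposed amides exchange roughly fifteen times faster and fade. Salt differences may contribute. Your leftover wild type is the ideal control, showing that the buffer explains most of the change, and good dispersion says the mutant is folded.

1. Make one large batch of your usual pH 6.2 buffer, matching the original salt and additives.
2. Dialyse both proteins in separate cassettes in the same beaker, against 1 L at 4 °C for a few hours, then a fresh litre overnight. A desalting column is quicker if time is tight.
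3. Spin, recheck concentrations, add your usual D2O and measure each sample's pH.
4. Run short HSQCs at last month's temperature, before Friday if possible. Wild type should overlay its old spectrum. If it doesn't, recheck pH and salt, then run a gel for clipping.

Expect some mutant shifts to remain around the pocket, which is normal for that substitution.

Save the final dialysis buffer for dissolving your peptide, and readjust that stock to pH 6.2, because residual TFA can cause shifts that look like binding.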